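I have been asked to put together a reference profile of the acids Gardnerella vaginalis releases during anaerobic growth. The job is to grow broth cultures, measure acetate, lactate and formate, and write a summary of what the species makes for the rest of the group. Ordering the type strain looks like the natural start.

I should build the formate measurement around UPII 315-A, which is known to secrete it. The type strain, ATCC 14018, releases none that can be detected under anaerobic broth conditions. With that strain alone, I could do every assay correctly and still tell the group something false about the species. More replicates would only make me more confident in the mistake.

Each additional strain will go beside UPII 315-A in our medium, three cultures apiece, without oxygen at 37°C for 48 h. I need final OD600 readings and supernatant concentrations corrected for uninoculated broth. I can interpret a negative only when both strains have grown well and the producer has made formate.

What about acetate and lactate? It has not been established that ATCC 14018 is unusual for those, so I will measure them in each stock before saying anything general. Nor can I assume that one producer's yield is typical.

I will order both strains and give each its own column in the summary.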